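When a response levels off before its driver does, the driver can shrink almost unnoticed. Consider a reagent that modifies a site inside an ion channel. At high concentration, losing nine-tenths of its active form slows the reaction only about twofold, probably because the site's slow exposure limits the rate.

Or consider sea urchin embryos, whose skeleton-forming genes require β-catenin. Stop its production soon after fertilization and they switch on regardless, since a short burst supplies enough. Production must be stopped before fertilization to reveal the requirement.

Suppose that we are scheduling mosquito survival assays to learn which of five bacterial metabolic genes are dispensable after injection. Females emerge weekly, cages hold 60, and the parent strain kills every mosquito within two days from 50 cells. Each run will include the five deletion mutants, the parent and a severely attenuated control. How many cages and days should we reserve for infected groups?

Seven cages for two days would commit us to a response that may already have leveled off. The mechanisms differ, but the parts correspond:

| Case | More than enough | Insensitive output | Remedy |
|---|---|---|---|
| Channel | Reagent | Modification rate | Dilute |
| Embryo | Early protein | Gene activation | Block sooner |
| Mosquito | Possibly the inoculum | Death | Inject fewer cells |

Mildly impaired mutants could thus be listed as normal, however clearly the severe control separates. In flies, 30 cells can mask a defect that 10 reveal. Whether mosquitoes behave this way needs checking.

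The schedule must therefore include a dose just short of fully lethal. Reserve a pilot run to dilute the parent in threefold steps until 90–95% die. Then allow fourteen cages per run, covering seven strains at that dose and at triple it, with over 50 insects each. Deaths come later at low doses, so book at least four days and adjust from the pilot. Plate all inocula, and repeat with independent cultures before classifying any gene.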